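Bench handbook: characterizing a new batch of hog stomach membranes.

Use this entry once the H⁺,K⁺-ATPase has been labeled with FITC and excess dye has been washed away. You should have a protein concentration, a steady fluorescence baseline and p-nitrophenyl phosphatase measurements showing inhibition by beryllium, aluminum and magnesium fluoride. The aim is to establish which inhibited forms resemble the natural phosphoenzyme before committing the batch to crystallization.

1. Reserve aluminum fluoride for structural work or radioligand binding. Its strong, apparently nonspecific quenching of FITC can bury conformational signals. Inhibition does not validate its trace, and dye-free or fluoride-free blanks each lack an ingredient of the artifact.
2. Stir fresh membranes for each run at about 7 µg/mL, pH 7.0 and 37 °C, with 1 mM MgCl₂. Omit potassium, which promotes dephosphorylation. Excite at 495 nm and collect at 515 nm.
3. Run 5 mM phosphate with 5 mM MgCl₂ first, because true E2P sets the standard, roughly +8%.
4. Run 1 mM BeSO₄ with 4 mM NaF. Watch immediately, since its similar rise takes seconds.
5. Run 5 mM MgCl₂ with 10 mM NaF. Allow nine minutes, because its fall of roughly 8% is slow.
6. Compare values of 100 × (plateau − baseline)/baseline, correcting for drift and dilution because the signals are small.
7. Challenge free dye and denatured labeled membranes with each complete mixture, monitoring pH because acid dims fluorescein. Lower aluminum doses are unvalidated, so accept one only if it inhibits fully and leaves both unchanged.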